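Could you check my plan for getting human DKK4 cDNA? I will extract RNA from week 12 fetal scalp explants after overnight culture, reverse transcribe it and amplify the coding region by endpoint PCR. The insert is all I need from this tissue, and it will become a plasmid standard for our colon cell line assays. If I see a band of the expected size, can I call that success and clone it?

Yes, you can. A DKK4 band misleads when it is used to predict staining, because uncultured human fetal skin is positive by RT-PCR while its hair placodes are essentially blank by RNAscope. You only want the insert, so nothing rests on what native placodes show, and cultured tissue is a suitable source.

Amplify with a proofreading polymerase, alongside a water control and a control lacking reverse transcriptase. If those are clean and your product is the right size, purify it, clone it and confirm the insert by sequencing as usual.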